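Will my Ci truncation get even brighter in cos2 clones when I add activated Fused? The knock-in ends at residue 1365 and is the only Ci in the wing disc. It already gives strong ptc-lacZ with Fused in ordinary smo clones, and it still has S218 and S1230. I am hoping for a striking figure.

Probably not. Expect Fused to dim those clones or leave them unchanged, because your truncation loses the S1382 cluster. Without Cos2, Fused strongly stimulates intact Ci but often inhibits variants missing sites, even ones that respond vigorously with Cos2. Cos2 probably helps the remaining sites suffice. The evidence is limited, so check by comparing smo cos2 clones with and without Fused. Normalize to wild-type border intensity from the same experiment and test the difference two-sided. Include dose-matched wild-type Ci, whose rise will show that the kinase works.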